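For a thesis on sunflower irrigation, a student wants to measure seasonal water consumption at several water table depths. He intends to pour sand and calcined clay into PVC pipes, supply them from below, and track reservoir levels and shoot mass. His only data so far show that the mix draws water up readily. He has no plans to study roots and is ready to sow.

Sowing now could give him the water consumption of stunted or sick plants, which he might report as normal for sunflower.

**1. What should he settle first, and why?**

He should line every pipe with polyethylene. Liners look like aids to root harvesting, but without them soybean in such columns can develop small shoots and shallow roots despite ample water. Borders need liners too, or they may shade their neighbors too little. This knowledge comes from one soybean system, the reason is unknown, and sunflower may respond differently. Going without liners would require first comparing shoot mass and rooting depth in replicated pipes of both kinds.

He must also grow sunflowers to maturity in that exact clay, since a product that wicks readily can still cause necrosis and early death.

**2. How should he assemble and operate the columns?**

He mixes 60% granitic sand with 40% clay by volume. This goes over 5 cm of inlet gravel in a capped base pipe, 10 cm across and 40–60 cm high, connected to a sight tube and a reservoir-fed float valve. He covers the bed with 36-µm nylon mesh, attaches a 50-cm upper pipe, and inserts an open-ended liner. He fills and taps it so that mix meets mesh.

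With the water table 2 cm under the mesh, he saturates from above and allows about four days for moisture to stabilize. He sows, caps until emergence, and mulches with 1 cm of gravel. Once plants are established, he lowers the water to levels chosen by plotting moisture against height above the water table.

**3. How does he calculate and verify consumption?**

Water use equals the reservoir's fall in level times its cross-sectional area, excluding about four days after each water table change. Moisture profiles should hold steady, and losses should nearly stop once shoots are cut. Finally, he checks rooting depth in a few controls. Stunting should send him to the liner and clay first, and then to surface moisture, which a shorter column may improve.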